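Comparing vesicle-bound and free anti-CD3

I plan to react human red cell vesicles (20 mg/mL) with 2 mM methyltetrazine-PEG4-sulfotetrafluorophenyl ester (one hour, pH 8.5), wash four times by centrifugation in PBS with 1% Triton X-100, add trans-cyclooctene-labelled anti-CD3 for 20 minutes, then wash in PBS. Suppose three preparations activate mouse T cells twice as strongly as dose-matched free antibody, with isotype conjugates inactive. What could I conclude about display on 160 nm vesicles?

Your labelling could alter the vesicles, and antibodies carrying several trans-cyclooctenes could bridge them. However, a monofunctional PEG ester at pH 8.5 should leave membranes largely intact, and bridging requires that vesicles survive until the antibody arrives.

That makes the wash the larger concern. Triton X-100 at 1% is about 16 mM, roughly 70 times its critical micelle concentration, and is a standard way to lyse vesicles. Four washes would extract most of the lipid and release the contents. Red cell material can still leave a pellet of skeletal proteins and detergent-resistant membrane, which would carry tetrazine and couple antibody well. Washing in PBS afterwards would not rebuild the vesicles.

Those remnants could cluster anti-CD3 and so activate T cells better than free antibody. Isotype conjugates would still be inactive, and the result could repeat across all three preparations.

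You could therefore conclude that anti-CD3 attached to red cell-derived material gives twice the activation, but not that it is displayed on intact 160 nm vesicles. The likeliest active material is detergent-insoluble debris. Repeat with detergent-free PBS washes or size exclusion, then check the final conjugate by sizing, cryo-electron microscopy and haemoglobin retention before comparing activity again.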